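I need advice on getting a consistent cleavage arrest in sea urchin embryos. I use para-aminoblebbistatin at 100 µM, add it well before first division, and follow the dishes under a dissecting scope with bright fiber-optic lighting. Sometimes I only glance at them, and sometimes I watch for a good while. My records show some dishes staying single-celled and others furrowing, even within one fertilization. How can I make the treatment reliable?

Most people would order fresh inhibitor or increase the concentration. Neither addresses the likeliest difference between your dishes, which is their time under the lamps. Even though this compound is known as photostable, intense white light can release arrested embryos in 5–7 minutes, and some may divide completely while still bathed in it.

Stay at 100 µM, vortexing the calcium-free seawater rapidly as you add stock, and put the treated dishes under foil immediately. Do your prolonged watching on a solvent control. Whenever you need to see treated embryos, pipette out 200–300 µL, take a quick look with the transmitted light low, and do not return them. Any fixation should also be done in dim light, using embryos that have stayed covered.

Nobody has defined a safe light dose, so find one for your microscope. Expose spare arrested samples for one, three and seven minutes, and compare them with covered samples held equally cool. If the covered embryos also divide, it is then worth examining your stock, mixing and treatment time.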